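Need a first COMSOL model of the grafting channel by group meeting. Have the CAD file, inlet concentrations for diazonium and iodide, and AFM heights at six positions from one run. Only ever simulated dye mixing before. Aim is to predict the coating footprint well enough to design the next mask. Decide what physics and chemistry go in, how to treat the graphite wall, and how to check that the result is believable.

I'll build this as my dye mixing model plus radical production, trapping by iodine and a reactive wall, using steady Laminar Flow followed by Transport of Diluted Species. Making aryl radicals also makes iodine, which consumes them, so the film can thin downstream or at slower flow even as mixing improves. Leaving that out could make me overpredict the coating in a longer or slower channel.

I'll use just the straight channel and junction in 3D with no-slip walls, since the slow flow near the graphite affects stripe width and iodine buildup, and take the flow rates and run time from the lab record.

Diazonium and iodide will make radicals at a rate proportional to both concentrations, with a fixed literature estimate for the constant. Iodine gets an effective formation constant, and traps radicals at k[radical][I₂], with k about 10¹⁰ M⁻¹ s⁻¹ (10⁷ m³/(mol s) in COMSOL). Reasonable starting diffusivities are 7 × 10⁻¹⁰ m²/s for the organic species, 2 × 10⁻⁹ m²/s for iodide and 1 × 10⁻⁹ m²/s for iodine. Where trapping dominates, radical concentration is roughly the production rate divided by k[I₂]. That simpler version, with a small extra loss constant keeping the denominator above zero, is the one to get running first.

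The graphite gets a reactive flux proportional to the radical concentration beside it, and the other walls get no flux. Thickness is then flux multiplied by time and the film's molar volume. Growth slows after the first layer, so the fit holds only for this run time. A few nanometres won't alter the flow, so no moving mesh is needed.

For numerical checks, I'll switch off the reactions and confirm that the mixing width grows roughly as the square root of diffusivity times residence time at mid depth. Then I'll check the mass balance and refine the mesh at the interface and wall until the footprint changes by under 5%, because numerical diffusion easily fakes a wide stripe.

One AFM run can't establish the mechanism, though a rise and then a fall downstream would be consistent with trapping. I'll fit only the grafting and iodine formation constants to the six heights, leaving each out in turn to see whether the rest predict it, and define the footprint by a threshold such as 0.5 nm. Varying the production rate tenfold each way will show how much margin the mask needs. If 3D stalls, a depth averaged 2D model will do for group meeting. Before ordering the mask, I'll test predicted stripe widths and heights at a second, preferably slower, flow rate.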